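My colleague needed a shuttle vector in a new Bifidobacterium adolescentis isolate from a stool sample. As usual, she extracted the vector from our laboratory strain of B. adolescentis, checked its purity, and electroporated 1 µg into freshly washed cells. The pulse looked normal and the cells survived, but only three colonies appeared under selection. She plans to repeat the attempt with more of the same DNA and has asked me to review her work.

Sparse plates like these can arise when plasmid carries one strain's methylation into a strain with different restriction systems. Even within a species, that DNA can fare worse than unmethylated plasmid, so she should not count on partial protection. Her donor neither derives from the isolate nor has a verified matching pattern. She should therefore prepare the vector in dam⁻ dcm⁻ E. coli. The penalty is not established for every pairing, so she can check hers by testing equal amounts of both preparations in triplicate on one batch of cells.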